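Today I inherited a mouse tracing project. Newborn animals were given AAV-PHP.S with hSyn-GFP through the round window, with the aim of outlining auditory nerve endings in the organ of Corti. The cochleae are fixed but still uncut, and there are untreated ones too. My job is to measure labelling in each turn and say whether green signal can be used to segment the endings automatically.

I should cut roughly 220 µm vibratome slices perpendicular to the modiolus and score inner hair cells as well as neurons. That plane lays out a stretch of the hair cell row with the ganglion supplying it. Our usual thin mid-modiolar cuts would give me too few hair cells to trust a negative.

The reason to look is that hSyn does not guarantee neuronal expression. Neonatal delivery of this vector can turn most inner hair cells green in gerbils. If that happens here, the software could merge those cells with the endings touching them. The gerbil evidence is slim and may not carry over to mice, so I need my own counts.

Once the ears are decalcified, I will take one slice per turn, stain for GFP, parvalbumin (neurons) and calretinin (inner hair cells), clear, and image confocal stacks. My hair cell cutoff will be two standard deviations above mean non-neural background. Alongside percentages, I will compare cell densities with untreated ears to catch losses. Segmentation can wait until then.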